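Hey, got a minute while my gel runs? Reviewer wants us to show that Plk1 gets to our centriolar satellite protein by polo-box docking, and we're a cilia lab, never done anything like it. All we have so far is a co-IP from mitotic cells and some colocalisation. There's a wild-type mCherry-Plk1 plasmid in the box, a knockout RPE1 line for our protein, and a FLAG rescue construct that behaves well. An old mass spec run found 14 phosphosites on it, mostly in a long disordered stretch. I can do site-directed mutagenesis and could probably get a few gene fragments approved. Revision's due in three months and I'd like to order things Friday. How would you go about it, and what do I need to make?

I'd break the interaction from both sides, with a polo-box mutant of Plk1 and a docking-site mutant of your protein.

1. Before Friday, look for phosphoserines or phosphothreonines immediately preceded by serine. Favour conserved ones followed by proline, which suggests Cdk1 priming. Scan the whole protein, since mass spec misses sites.
2. Order primers for H538A/K540M in mCherry-Plk1 (human numbering), the standard phosphate-binding mutant, for W414F as a backup, and for alanine substitutions at your best two or three sites. Add a fragment with all candidate motifs mutated, in case they're redundant.
3. Order wild-type and mutant polo-box fragments (roughly residues 345 to 603) for bacterial GST fusions, plus lambda phosphatase.
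4. Repeat the co-IP with each mutant beside wild type, using nocodazole-arrested cells and phosphatase inhibitors. Screening in 293T cells saves time. H538A/K540M often suffices, but leaves the peptide-binding cleft intact and may retain some docking in cells. If binding persists, add W414F to disrupt the cleft and retest at matched protein levels before concluding that docking isn't needed.
5. Show that the GST fusion pulls down your protein, and that phosphatase treatment or either mutation prevents it. A far-western on the FLAG IP shows that binding is direct.
6. Rescue your knockout with wild-type or site-mutant protein at matched levels, and quantify endogenous Plk1 at PCM1-positive satellites. Start these lines early, and image in late G2 or prophase, before satellites disperse.

If no site fits, Plk1 may prime its own docking, so check whether 100 nM BI 2536 reduces binding, then map the region with truncations.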